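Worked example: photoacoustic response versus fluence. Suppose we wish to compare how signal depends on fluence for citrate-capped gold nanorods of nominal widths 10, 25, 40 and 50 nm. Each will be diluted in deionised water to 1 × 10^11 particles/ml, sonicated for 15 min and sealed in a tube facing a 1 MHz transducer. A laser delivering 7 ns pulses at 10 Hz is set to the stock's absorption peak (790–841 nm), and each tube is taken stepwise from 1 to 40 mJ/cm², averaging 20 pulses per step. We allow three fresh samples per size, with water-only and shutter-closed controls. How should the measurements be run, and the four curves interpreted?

A stepped fluence sweep suits stable absorbers, whose spectra survive each pulse. Gold nanorods owe their resonance to a shape that heating destroys. Resonant nanosecond pulses can round them at roughly a few to 20 mJ/cm², depending on size, and citrate provides no rigid support. The sweep crosses this range, so absorption will shift blue, away from the laser. In a sealed tube, each step inherits earlier damage, and averaging 20 pulses hides the decay. Neither control detects this.

Equal particle counts also give roughly a hundredfold range of gold content, so the largest rods may shield the tube's interior, delaying apparent damage.

Expect an initially linear rise followed by flattening or decline at size-dependent fluences. Only the reversible low-fluence region describes the original rods, and its slope compares suspensions at equal particle number. The upper region reflects reshaping and exposure history, possibly with bubble signals, and should not be read as intrinsic saturation.

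Use a fresh, optically thin aliquot for each fluence, or flow the sample, and record individual pulses with their energies. Compare first-pulse amplitudes, recheck at 1 mJ/cm² after exposure, and take spectra before and after. Lost signal with a blue-shifted band identifies each size's damage threshold.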